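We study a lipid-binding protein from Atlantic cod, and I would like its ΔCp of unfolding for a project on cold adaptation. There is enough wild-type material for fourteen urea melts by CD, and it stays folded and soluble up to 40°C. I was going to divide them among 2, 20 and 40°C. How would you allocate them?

Run pairs at 2, 8, 14, 20, 27, 34 and 40°C, equilibrating cold samples overnight or longer. Apparent ΔG can flatten at low temperature, dragging ΔCp down, and three temperatures would fit perfectly regardless. This is known from E. coli RNase H, so check whether your protein shares it.

Fit the warmest five to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] in kelvin, floating ΔHs, Ts and ΔCp. If the colder values systematically miss the extrapolation beyond combined uncertainty, report them separately and raise the cutoff until ΔCp settles. Otherwise, include them.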